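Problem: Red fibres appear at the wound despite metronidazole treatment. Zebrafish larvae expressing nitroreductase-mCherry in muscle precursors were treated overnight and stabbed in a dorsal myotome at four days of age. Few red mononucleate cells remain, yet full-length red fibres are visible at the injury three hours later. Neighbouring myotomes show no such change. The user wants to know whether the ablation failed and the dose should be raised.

A fibre can contain mCherry without any precursor ever having fused with it. Dying cells release the protein, and injured fibres probably take it up, although this has not been shown directly. Do not raise the dose on this evidence. Image the same myotomes before injury, hours later and daily for three days. Exclude and report fibres that were already red or that redden early at the wound and fade. Count only lasting label arriving around days one to two, as in vehicle controls. Judge ablation by counting intact mononucleate precursors.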